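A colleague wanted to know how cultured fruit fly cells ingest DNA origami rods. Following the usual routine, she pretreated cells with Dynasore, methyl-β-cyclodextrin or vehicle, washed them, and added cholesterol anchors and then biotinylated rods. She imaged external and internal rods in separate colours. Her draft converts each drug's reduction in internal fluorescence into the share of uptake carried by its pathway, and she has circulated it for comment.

The draft assumes that treated cells caught as many rods as controls did. Yet inhibitors given beforehand can reduce attachment, even when a synthetic anchor provides it. She should anticipate less signal in both colours and account for binding before naming a route.

The most valuable revision uses her existing images. She should subtract background, obtain signals per cell, and calculate S = drug surface / vehicle surface and I = drug internal / vehicle internal. This avoids comparing the raw brightness of unlike dyes. An I much smaller than S suggests a real obstacle to entry. If the two are alike, the cells may simply have had fewer rods to ingest.

Dividing I by S will not fully correct this, because uptake can change less steeply than binding. She should give vehicle-treated cells a range of rod concentrations, draw the curve of internal against surface signal, and ask whether the drugged cells sit beneath it.

For that repeat, she should first titrate each inhibitor while watching binding and cell health, as the usable range may be narrow. Buffer and order of additions must stay constant, and a fluorescent strand complementary to the anchor will reveal altered loading. She should fix the cells, saturate outside rods with the first streptavidin, permeabilise, and add the second. A sample left unpermeabilised should be nearly blank in the second colour.

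Any surviving pathway claim then needs another attachment chemistry, rods without anchors, and a 4 °C binding assay. This applies particularly to methyl-β-cyclodextrin, which extracts cholesterol and may interfere with her anchors.

This advice draws on limited evidence from nanospheres on endothelial cells, and not all the controls have been validated. Fly cells may differ in both binding response and drug ranking, which her own ratios will help reveal.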